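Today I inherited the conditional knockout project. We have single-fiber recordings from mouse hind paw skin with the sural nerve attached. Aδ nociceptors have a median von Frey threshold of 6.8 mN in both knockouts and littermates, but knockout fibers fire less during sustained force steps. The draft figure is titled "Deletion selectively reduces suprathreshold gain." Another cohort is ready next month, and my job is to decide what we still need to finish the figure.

That title requires threshold to be unchanged, and matching medians do not establish this. Each threshold gets rounded up to the next filament. With filaments of 4 and 6.8 mN, a fiber could move from 4.1 to 6.6 mN, about 60%, and receive the same score. Hand application adds noise, which also favors finding nothing. I need the force at which each fiber actually starts firing.

1. I will center a feedback-controlled probe on the most sensitive spot of each receptive field.
2. I will pilot a continuous ramp from 0 to 100 mN over 10 seconds, adjusting the range and slowing it if fibers fire almost at once. Rate and tip will then stay fixed across genotypes.
3. Threshold will be the measured force at the first evoked spike, approximately ramp rate × (spike latency − conduction delay). Silent fibers count as above the maximum.
4. I will measure firing separately with 10-second steps from 2 to 150 mN.
5. For each fiber class, I will report the threshold ratio and its confidence interval. I can write "preserved" only if the interval excludes a meaningful shift, which I will define beforehand.

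If threshold rose, fewer knockout fibers should answer the weakest steps. I will also replot firing against force minus each fiber's threshold. Convergence would suggest that threshold explains the missing spikes, while a shallower knockout slope would suggest lower gain.

The evidence that ramps are more sensitive is indirect, so I will use filaments on the same fibers to check. I cannot pool the two, since contact area and loading rate differ. Slow ramps may also be unsuitable for any rapidly adapting fibers we add.

For now, the legend will say that firing fell, filaments detected no threshold change, and an effect on threshold remains unresolved.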